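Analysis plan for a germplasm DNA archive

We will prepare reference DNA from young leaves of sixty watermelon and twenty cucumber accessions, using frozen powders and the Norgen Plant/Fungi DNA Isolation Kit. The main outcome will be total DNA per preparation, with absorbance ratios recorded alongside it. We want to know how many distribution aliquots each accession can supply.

Watermelon will be lysed at about 25°C for 10 minutes, with no other changes, because this gives around 50% more DNA than the standard 65°C. Aliquot counts will be calculated as fluorometric concentration × eluate volume ÷ DNA per aliquot.

That benefit cannot be assumed for cucumber, where omitting heat could reduce recovery. We will first divide eight frozen cucumber powders into equal masses, lyse one portion at each temperature for 10 minutes, and elute in identical volumes. Yield and absorbance ratios will be compared within pairs.

Why should heating reduce watermelon yield? The cause is unknown. Heat might bring more polysaccharide and mucilage into solution and hinder column binding, or DNA might be lost from hot lysates before it reaches the column. How slimy a leaf extract looks will therefore play no part in our choice.

Watermelon will proceed unheated. Cucumber will join it only if room temperature consistently equals or exceeds heating, and will stay at 65°C if the outcome is worse or ambiguous.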